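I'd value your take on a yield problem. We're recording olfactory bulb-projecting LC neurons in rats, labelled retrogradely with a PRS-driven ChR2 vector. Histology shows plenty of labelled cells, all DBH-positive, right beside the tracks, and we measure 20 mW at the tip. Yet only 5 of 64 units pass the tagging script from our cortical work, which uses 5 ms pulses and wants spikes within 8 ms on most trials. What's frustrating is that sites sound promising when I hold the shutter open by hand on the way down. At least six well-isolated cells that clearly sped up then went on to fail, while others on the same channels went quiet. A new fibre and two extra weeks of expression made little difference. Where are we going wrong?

Your cortical script is probably rejecting real tagged cells. Retrogradely labelled LC neurons have small photocurrents and can need 100 ms or more to reach threshold, so they respond to an open shutter but fail with 5 ms pulses.

Give ten to twenty 1 s pulses at 20 mW, 15 to 20 s apart. Require matching waveforms and a consistent rise over the preceding second (paired permutation test, p < 0.01). Report latency and jitter from 5, 20, 100 and 200 ms pulses at 0.2 Hz, without rejecting cells for poor locking. Reanalyse those six cells first if you recorded the open-shutter periods.

The cells that went quiet are probably neighbours inhibited through alpha2 receptors. Together with your DBH-restricted expression, that makes indirect excitation unlikely, so count slow responders as tagged. This may not hold in every preparation, and electrical coupling is possible, so check a few by collision testing from the bulb and run an opsin-free control.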